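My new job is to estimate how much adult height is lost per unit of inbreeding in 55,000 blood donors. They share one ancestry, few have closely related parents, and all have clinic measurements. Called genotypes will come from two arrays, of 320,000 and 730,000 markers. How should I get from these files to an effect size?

I can't observe the causal quantity, so I must choose an indicator for it. Any variance in that indicator which is unconnected to the cause enlarges the denominator of the regression slope and adds nothing to its numerator.

F_UNI tempts me because it needs no tuning. But the recessives behind inbreeding depression are probably mostly rare, making chance homozygosity at common markers just such idle variance. Its slope would be roughly var(F_ROH)/var(F_UNI) of the one based on runs of homozygosity, and in outbred donors I could badly understate the loss.

I'll therefore use F_ROH, which captures segments identical by descent along with their untyped variants. Taking each array separately, I'll remove SNPs under 5% frequency and SNPs or donors over 3% missingness, with no imputation or pruning. PLINK will call runs of at least 1,500 kb and 50 SNPs, allowing one heterozygote per 50-SNP window. Total kilobases over 3,000,000 goes into the model with age, sex and ten principal components.

Experience elsewhere is mixed, so I'll also fit both estimators together, and see whether F_ROH keeps most of the effect.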